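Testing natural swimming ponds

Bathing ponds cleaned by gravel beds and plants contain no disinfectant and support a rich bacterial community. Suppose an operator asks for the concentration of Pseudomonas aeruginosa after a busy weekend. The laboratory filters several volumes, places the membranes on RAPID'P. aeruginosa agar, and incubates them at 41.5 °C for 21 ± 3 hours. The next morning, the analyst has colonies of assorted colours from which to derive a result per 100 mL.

The customary reading is to count blue to blue-green colonies, but this can miss more than half of the P. aeruginosa in pond water, because true colonies are often tinged with brown. It also accepts organisms that grow on a membrane yet cannot grow on the medium itself.

Select membranes bearing 10–80 colonies, and regard every blue, green, brown or mixed shade as presumptive. Streak each of these directly onto fresh RAPID'P. aeruginosa agar, with no more than eight per plate, and incubate as before. Count those that regrow in a target colour, divide by the millilitres filtered, and multiply by 100.

Expect to lose roughly one pond colony in seven. In treated effluent the loss is nearer one in four, and purely blue or green colonies are mostly other species. In both waters almost all true P. aeruginosa regrow, so a few plates and one extra day buy a much cleaner count.

These proportions rest on limited evidence, particularly for naturally contaminated ponds. Check them locally by identifying every colony from several membranes, using parallel streaks on non-selective agar to preserve those that fail.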